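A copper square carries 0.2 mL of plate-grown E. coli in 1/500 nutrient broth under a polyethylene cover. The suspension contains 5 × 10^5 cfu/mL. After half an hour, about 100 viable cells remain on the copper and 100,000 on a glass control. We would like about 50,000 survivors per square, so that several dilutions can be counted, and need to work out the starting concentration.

The usual calculation divides the released copper among the cells and predicts that crowding protects them. It treats the metal as a fixed dose, and can underestimate killing by two logs or more.

Consider instead how the count arises. A volume V at density D contains DV cells. If each dies at rate k(t), the survivors number S = DV × exp(−∫k dt). With stable controls, the log reduction is R = (∫k dt)/2.303.

Density can therefore affect R only through k. On metallic copper, that dependence appears weak from 10^5 to 10^9 cfu/mL, possibly because ions are replenished and contact also kills. Hence D = S × 10^R / V, which here is 50,000 × 1,000 / 0.2, or 2.5 × 10^8 cfu/mL.

The larger influences remain inside the integral. Contact time sets its upper limit, and growing cells in liquid lowers k, so both time and pre-culture must stay fixed.

Independence from density has limited support, and laboratories disagree. Test it with three densities in parallel from at least three cultures, regressing R on log10 D.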